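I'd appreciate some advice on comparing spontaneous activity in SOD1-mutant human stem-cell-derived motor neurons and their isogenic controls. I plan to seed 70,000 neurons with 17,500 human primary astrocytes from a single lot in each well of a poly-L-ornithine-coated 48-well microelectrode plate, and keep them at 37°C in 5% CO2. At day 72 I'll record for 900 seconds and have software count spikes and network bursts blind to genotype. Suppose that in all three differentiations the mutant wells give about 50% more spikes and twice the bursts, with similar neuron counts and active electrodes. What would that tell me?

My first question is whether everything counted as a spike comes from a neuron, since a fifth of the seeded cells are astrocytes. Astrocytes do produce calcium waves and membrane potential changes, but these are slow, and they don't fire the millisecond action potentials that spike detection picks out. Ordinary high-pass filtering removes nearly all such signals. To explain the result, astrocytes would have to add spike-like events equal to half the control total, selectively in mutant wells, despite coming from one lot at one seeding density. I can set that aside. They do support neuronal firing, but both genotypes get that support.

Next I wonder whether the mutant wells simply put more neurons within reach of the electrodes, since survival and attachment can diverge over 72 days. That would need a sizeable, consistent difference in coverage. Similar neuron counts and active electrode numbers across three differentiations make it unlikely.

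I also wouldn't treat spikes and bursts as independent confirmations, because faster firing pushes more episodes over a burst detector's threshold. That could affect the size of the doubling, but it wouldn't undo the increase in spikes.

I would conclude that the SOD1-mutant motor neuron cultures are spontaneously more active, with more network bursting, than their isogenic controls at day 72. That is good evidence of a mutation-associated hyperactivity phenotype in this background and co-culture system. It is consistent with hyperexcitability, although separating greater intrinsic excitability from stronger synaptic drive would take synaptic blockers or patch clamping.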